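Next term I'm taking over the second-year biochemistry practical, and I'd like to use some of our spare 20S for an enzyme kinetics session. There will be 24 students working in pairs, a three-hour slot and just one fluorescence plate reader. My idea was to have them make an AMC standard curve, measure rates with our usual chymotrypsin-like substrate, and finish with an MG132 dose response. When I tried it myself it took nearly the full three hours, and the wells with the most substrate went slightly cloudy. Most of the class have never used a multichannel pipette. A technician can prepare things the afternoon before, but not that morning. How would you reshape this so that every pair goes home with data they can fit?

I'd have every pair measure one Michaelis–Menten curve, with ready-made standards, and reduce MG132 to a single concentration. Sharing plates then takes care of the reader queue.

1. Rehearse with reagents stored overnight. Choose an enzyme amount that gives linear rates for 15 minutes with under 10% substrate consumption, and save the data as a backup.

2. Lower the top substrate concentration. Assuming you use Suc-LLVY-AMC, the cloudiness is probably precipitation. Try 5, 10, 20, 40, 70 and 100 µM, all at 2% DMSO, and check that the highest stays clear. If you activate with SDS, avoid potassium salts, which precipitate it.

3. Have the technician aliquot buffer, six AMC standards spanning roughly 0 to 5 µM, MG132 and a 50-fold concentrated substrate series in DMSO, keeping the fluorescent reagents dark. Leave the 20S frozen, then thaw and dilute it yourself just before use.

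4. Give each pair 24 wells: six standards, six substrate concentrations in duplicate, two no-enzyme blanks, two wells preincubated with 10 µM MG132 and two vehicle controls. Four pairs fill one black plate, so you need only three runs.

5. Spend the first 30 minutes on the briefing and dye practice, and the next 40 setting up with single-channel pipettes. Stagger the groups so that diluted substrate isn't left standing.

6. Start each prewarmed plate yourself at the reader, adding enzyme by multichannel to reach 100 µL. Read every minute for 15 minutes at 37 °C, around 360 nm excitation and 460 nm emission, with a fixed gain. Three 20-minute slots leave 50 minutes for fitting or one rerun.

Provide a spreadsheet for converting slopes to rates and fitting the curve, which waiting pairs can try on your rehearsal data. Solubility may prevent full saturation, so have them report an apparent Km with its uncertainty. Your own MG132 dose response would make a good IC50 homework exercise.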